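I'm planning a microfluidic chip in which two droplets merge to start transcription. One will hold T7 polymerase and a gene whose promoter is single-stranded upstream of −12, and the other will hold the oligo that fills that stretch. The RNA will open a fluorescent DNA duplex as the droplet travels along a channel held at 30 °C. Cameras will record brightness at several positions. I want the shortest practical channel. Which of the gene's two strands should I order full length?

Order the non-template strand full length. Let the oligo in the second droplet supply the missing upstream part of the template strand. An equimolar amount works.

It is tempting to keep the template whole because the polymerase reads it. That leaves the nick in the non-template strand, which gives slower transcription and less RNA. At your temperature, the strand displacement triggered by that RNA takes about twice as long. At a fixed flow speed, twice the wait means twice the channel. The factor covers the whole response, including lag and displacement, so don't enter it in a model as a ratio of transcription rates.

That estimate comes from bulk reactions, so check it in your droplets before fixing the dimensions. Using one enzyme batch, run your transcript with each nick, with an intact promoter and without activator. Convert camera position to time since merging, and extract onset delay and half-time. An outlet image alone could show both designs saturated.

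Design around the template nick, and size the channel from its measured time course.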